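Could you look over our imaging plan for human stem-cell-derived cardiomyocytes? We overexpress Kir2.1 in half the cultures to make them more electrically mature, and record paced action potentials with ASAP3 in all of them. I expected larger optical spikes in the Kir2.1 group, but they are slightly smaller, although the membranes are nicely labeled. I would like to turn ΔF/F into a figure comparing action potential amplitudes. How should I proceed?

Hold off on that figure, because your groups may have different optical gains. Overexpressed Kir2.1 can cut ASAP3's response by about half and displace its midpoint positively while labeling looks normal. A larger action potential could thus produce a smaller spike. The evidence comes from cell lines, so test it in your myocytes.

1. Clamp cells from both groups between −120 and +80 mV, verifying voltage control, and scale fluorescence to its −120 mV value.
2. Compare midpoints and ΔF = F(−120) − F(+80). The fraction lost is 1 − ΔF(Kir2.1)/ΔF(control).
3. Include nonconducting Kir2.1-V302M. If it also suppresses the signal, large Kir currents are not the explanation.
4. Since Kir2.1 is your treatment, keep it and try rEstus2s with A79W in the S1 helix. This sensor is largely resistant but slightly slower, so compare its spikes with electrode recordings.
5. Calibrate each group at its own channel expression before comparing amplitudes.

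Calibrate the controls in myocytes too, since interference from native Kir2.1 is plausible but unmeasured.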